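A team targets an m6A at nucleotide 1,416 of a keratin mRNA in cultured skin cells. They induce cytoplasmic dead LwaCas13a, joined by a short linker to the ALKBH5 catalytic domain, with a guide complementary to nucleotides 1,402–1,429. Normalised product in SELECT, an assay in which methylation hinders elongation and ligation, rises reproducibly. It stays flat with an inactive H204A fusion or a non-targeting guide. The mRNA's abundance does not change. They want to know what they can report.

A hasty report would wrongly blame the unchanged abundance on a misplaced guide and call for a redesign.

Question 1. When does placement explain a negative result with this editor?

It is the first suspect when the guide lies beside the methylated adenosine. Although ALKBH5 prefers single-stranded RNA, this fusion seems to need a covering spacer, and a gap of a few nucleotides can prevent editing. That boundary has little direct testing, so methylation should always be measured.

Question 2. Does that explanation apply here?

It does not. Nucleotides 1,402–1,429 span −14 to +13 around the mark. More SELECT product means less methylation, and the flat controls show that the change needs both targeting and catalysis.

Question 3. How should the team analyse and report the data?

They should keep the guide and proceed normally, calculating SELECT product as 2^(−ΔΔCt) against an unmethylated position on the transcript and uninduced cells. They can report that lowering methylation at this site did not detectably change abundance under these conditions, with confidence intervals. Removal is usually partial, so an effect of complete loss remains possible.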